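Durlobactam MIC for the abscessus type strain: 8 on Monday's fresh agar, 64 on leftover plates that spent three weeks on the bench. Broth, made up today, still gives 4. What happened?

The durlobactam in the old plates has almost certainly degraded. Its reactive ring hydrolyses in water, and three weeks in moist agar at room temperature could readily account for an eightfold rise in apparent MIC. Today's broth result argues against a problem with the strain or the stock, and 4 in broth versus 8 on fresh agar is ordinary variation between methods.

Discard the leftovers and repeat any tests that relied on them, since growth on those plates is not evidence of resistance. If you need proof for the record, first spot one suspension onto old and newly poured plates, with drug-free controls. You should get about 8 on the new ones. If those also read high, check the pouring temperature, dilution arithmetic and inoculum, then make new stock.

For the next batch, keep the stock in single-use aliquots at −70 °C or below, and add it once the agar has cooled to about 45 to 50 °C. Store the plates sealed at 4 °C and aim to use them within a few days, unless you have validated longer storage. If they also contain imipenem, pour them on the day of use, because it is particularly unstable. Write the pour date on each plate and include the type strain in every run, as that is what caught the problem this time.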